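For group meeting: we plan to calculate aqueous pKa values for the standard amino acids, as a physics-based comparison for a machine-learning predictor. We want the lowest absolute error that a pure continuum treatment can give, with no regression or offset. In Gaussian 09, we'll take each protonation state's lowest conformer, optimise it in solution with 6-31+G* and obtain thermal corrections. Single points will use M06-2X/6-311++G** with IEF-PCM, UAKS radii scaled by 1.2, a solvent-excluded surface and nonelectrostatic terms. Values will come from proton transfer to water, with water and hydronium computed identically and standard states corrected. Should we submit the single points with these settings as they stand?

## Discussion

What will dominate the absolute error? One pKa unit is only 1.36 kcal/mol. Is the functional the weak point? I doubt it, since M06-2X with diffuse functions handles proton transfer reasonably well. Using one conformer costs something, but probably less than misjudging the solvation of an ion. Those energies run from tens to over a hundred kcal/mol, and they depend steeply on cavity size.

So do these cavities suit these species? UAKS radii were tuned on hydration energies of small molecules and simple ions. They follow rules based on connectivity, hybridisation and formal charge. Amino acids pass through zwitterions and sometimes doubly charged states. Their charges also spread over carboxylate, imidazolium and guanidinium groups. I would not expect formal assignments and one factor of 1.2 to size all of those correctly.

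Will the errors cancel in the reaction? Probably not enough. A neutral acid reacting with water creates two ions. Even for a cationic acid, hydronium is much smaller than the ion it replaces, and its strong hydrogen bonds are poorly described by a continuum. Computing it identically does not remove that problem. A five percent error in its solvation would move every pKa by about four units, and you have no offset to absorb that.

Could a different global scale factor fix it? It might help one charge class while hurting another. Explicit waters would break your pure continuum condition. Is size the only issue at the boundary? No, because some electron density lies outside any sensible cavity, particularly for anions and zwitterions. PCM formulations handle that escaped charge differently, so the same radii can give different pKa values.

Can I deduce which is best? I cannot, and the ranking is a finding from tests against measured values. For unfitted amino acid values with this cavity, IEF-PCM tends to run about two units high. The older D-PCM with explicit escaped-charge compensation cuts the typical error by half a unit to a unit. Without compensation the gain disappears. Rescaling radii by partial charge does not help M06-2X, and a larger basis usually makes things worse.

How firm is that? The evidence is limited to amino acids, and the settings were chosen on those same compounds. The idea that UAKS prefers conditions near its original calibration is plausible but unproven. With a fitted offset, IEF-PCM can do just as well. Your case, though, is amino acids with no offset.

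I would submit with SCRF=(DPCM,Solvent=Water,G03Defaults,Read) instead, adding Radii=UAKS, Alpha=1.2, Surface=SES and ICOMP=4 in the PCM section. Keep M06-2X/6-311++G** for every species, including water and hydronium. Check that one output shows the compensation and nonelectrostatic terms, then release the batch.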